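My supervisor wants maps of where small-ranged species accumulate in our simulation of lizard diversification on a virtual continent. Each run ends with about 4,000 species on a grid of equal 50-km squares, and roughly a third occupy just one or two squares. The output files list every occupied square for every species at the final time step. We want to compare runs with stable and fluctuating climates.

With so many species in one or two squares, I should consider whether inverse-area weighting is safe. In museum data, a similar pattern often means that species were collected once and given a small buffer. Their ranges are underestimated, their weights balloon, and the peaks follow the collectors. For a continental map of that kind, I'd add something like 60,000 km² to each area and tune it.

These files, though, contain every occupied square. There is no sampling step between the true range and my map. A lizard in one square really has a range of 2,500 km², and an isolated peak is something the model produced. Adding a large constant would flatten the very differences we want to compare.

I'll go ahead with ordinary 1/A. For each species I'll multiply its number of squares by 2,500 km², take the reciprocal, and sum those values within each square. Then I'll mark the top 10% of land in each run and compare the location and strength of the centers between climate treatments across replicate runs.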